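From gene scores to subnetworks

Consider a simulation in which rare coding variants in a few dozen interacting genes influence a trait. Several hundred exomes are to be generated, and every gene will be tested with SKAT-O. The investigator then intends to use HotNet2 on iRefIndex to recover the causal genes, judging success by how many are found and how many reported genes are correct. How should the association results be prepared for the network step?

Select genes with a false discovery rate (FDR) below 0.5. Usually fewer than 20 qualify, in which case take the 20 smallest p-values. Assign these genes −log p heat and all others zero.

The conventional FDR of 0.05 loses sensitivity or leaves too few genes to run. Heating 50 or 100 makes most reported genes false, and local FDR inflection cutoffs are unstable. With an ideally chosen edge threshold, an optimistic assumption, the recommended list gives roughly 50–90% precision, rising with cohort size. Begin with that short list.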